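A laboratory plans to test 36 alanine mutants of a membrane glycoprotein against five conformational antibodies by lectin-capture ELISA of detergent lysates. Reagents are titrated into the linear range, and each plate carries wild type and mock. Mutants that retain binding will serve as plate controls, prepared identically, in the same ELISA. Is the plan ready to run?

The protein is examined after removal from its normal surroundings, which matters whenever the verdict is carried back to those surroundings. For unknown reasons, mutants that bind well in a lysate ELISA can look misfolded in fixed, permeabilized cells. A claim that the fold tolerates substitution would therefore need confirmation on cells.

Here, however, nothing is carried back. The controls will be used solubilized and lectin-captured, exactly as they are tested, so the ELISA measures the very property required.

The plan is ready. Calculate binding as 100 × (mutant − mock)/(wild type − mock), choose the controls, and record that they retained antibody binding after solubilization and lectin capture.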